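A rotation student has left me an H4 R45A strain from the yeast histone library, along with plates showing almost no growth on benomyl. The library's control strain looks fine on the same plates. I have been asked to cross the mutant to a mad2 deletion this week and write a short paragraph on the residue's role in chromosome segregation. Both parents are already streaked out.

What I actually know concerns one stock. It could be diploid and mate anyway, giving dead spores that I would blame on mad2. Flow cytometry against haploid and diploid standards therefore comes before the cross.

Even a haploid result leaves hidden mutations possible, and more benomyl plates cannot exclude them. I will integrate R45A into a new haploid, construct its control the same way, and test independent isolates on and off the drug. The defect might vanish or deepen. My paragraph waits until it reappears and is inherited with the allele.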